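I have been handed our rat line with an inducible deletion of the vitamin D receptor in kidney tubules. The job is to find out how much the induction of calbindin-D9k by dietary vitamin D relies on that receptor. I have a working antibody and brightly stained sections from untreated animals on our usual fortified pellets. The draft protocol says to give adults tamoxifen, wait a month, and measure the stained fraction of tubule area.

Those bright sections bother me. The pellets have been driving expression all along, and whatever outlasts deletion would be scored as receptor-independent. Such leftovers can persist for weeks, so a month guarantees nothing. I need calbindin low when the receptor goes.

I don't know how this target behaves in our rats, so I will first check that withdrawing vitamin D lowers staining and refeeding restores it. Body stores may force me to start with the mothers. I will agree on calcium support and health monitoring with the vet.

If that works, I will rear both genotypes without vitamin D, give both tamoxifen while depleted, and only afterwards supply a matched fortified diet. Refeeding matters because dim controls would leave me nothing to compare against. Some rats of each genotype will remain depleted, and refed controls should match rats that were never deprived.

After verifying deletion, I will subtract each genotype's depleted signal from its refed signal and report 1 − (knockout rise / control rise). That figure describes induction, and maintenance could work differently.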